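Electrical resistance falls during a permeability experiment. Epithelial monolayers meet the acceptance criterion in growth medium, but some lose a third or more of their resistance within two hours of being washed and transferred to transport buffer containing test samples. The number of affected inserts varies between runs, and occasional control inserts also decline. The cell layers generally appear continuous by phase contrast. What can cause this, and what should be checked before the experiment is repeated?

Because controls also decline, the likeliest cause is stress from washing and buffer transfer, possibly with a sample effect on top. Tight junctions can open without any change under phase contrast. Check these in order:

1. Washing can damage the layer. Leave a little liquid when aspirating, add slowly down the wall, keep tips and electrodes off the membrane and never let inserts dry.
2. The buffer may be unsuitable. Confirm that it contains calcium (about 1.3 mM in standard HBSS), magnesium and glucose, and use 10 to 25 mM HEPES to hold pH 7.4 outside the incubator.
3. Temperature shifts distort readings, and cooling raises resistance, so a cool baseline exaggerates later falls. Measure at 37 °C, taking the baseline after 30 minutes in buffer.
4. Samples may open junctions. Check their pH and osmolality, and match solvent throughout, ideally at 0.5% or less.

Before repeating, compare three inserts each given no wash, washing and return to medium, buffer alone, vehicle, and sample. Read at 0, 30, 60 and 120 minutes, subtracting cell-free blanks. The first condition that declines identifies the step responsible.

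Finish with Lucifer yellow to confirm real leakage, and exclude leaky inserts from permeability calculations. If buffer alone remains troublesome, try serum-free medium or cultures a few days more mature.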